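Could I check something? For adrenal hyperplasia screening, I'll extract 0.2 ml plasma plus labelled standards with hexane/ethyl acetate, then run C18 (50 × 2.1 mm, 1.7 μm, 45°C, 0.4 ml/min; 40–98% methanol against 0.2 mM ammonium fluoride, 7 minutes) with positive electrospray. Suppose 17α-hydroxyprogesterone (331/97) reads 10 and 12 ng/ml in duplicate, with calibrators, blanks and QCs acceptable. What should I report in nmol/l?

Let's start with the conversion. 17α-Hydroxyprogesterone has a molar mass of 330.5 g/mol, so 1 ng/ml is 3.03 nmol/l. Our duplicates become 30.3 and 36.3 nmol/l.

Now, what does patient plasma contain that the calibrators may not? One candidate is isomers. 11-Deoxycorticosterone and the 11- and 16-hydroxyprogesterones can all give 331/97. If one co-eluted, it would raise the analyte peak without raising the labelled standard, so the error would not cancel, and acceptable QCs would not exclude it.

But sharing a transition is different from sharing a retention time. Moving the hydroxyl changes retention appreciably, and a methanol gradient on 1.7 μm C18 normally elutes these isomers ahead of 17α-hydroxyprogesterone. Seven minutes on a 50 mm column gives us roughly twenty or more column volumes, which is a reasonable gradient for this separation. To bring our result down to a few ng/ml, most of the peak would have to be an unresolved isomer. That is unlikely, and the usual peak review against the labelled standard's retention time is a proportionate check.

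Plasma can also differ from calibrators in extraction recovery and ion suppression. Here cancellation should hold, because the labelled standard goes in before extraction and elutes essentially with the analyte. Any remaining bias should be small compared with the elevation we are measuring.

We therefore report about 33 nmol/l, from a mean of 11 ng/ml, provided the duplicates' 18% difference meets your laboratory's repeat limit. Interpret it against the appropriate age and sampling range. It would be clearly raised in a basal adult sample and would warrant follow-up for congenital adrenal hyperplasia.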